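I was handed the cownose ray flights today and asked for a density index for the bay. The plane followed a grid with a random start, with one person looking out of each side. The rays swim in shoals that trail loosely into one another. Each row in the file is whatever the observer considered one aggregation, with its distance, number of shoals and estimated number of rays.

What catches my eye is that the observers chose where each aggregation ended. They could have divided close ones and combined remote ones. A detection curve would then add rays already counted, and a size covariate wouldn't rescue me.

Before fitting one, I'll plot summed shoals and summed rays in equal-width distance bands. If those stay level out to w, I'll use a strip, dividing the rays inside by 2w times the distance searched. If the sums sag too, I'll narrow the strip or model detection, preferably for single shoals.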